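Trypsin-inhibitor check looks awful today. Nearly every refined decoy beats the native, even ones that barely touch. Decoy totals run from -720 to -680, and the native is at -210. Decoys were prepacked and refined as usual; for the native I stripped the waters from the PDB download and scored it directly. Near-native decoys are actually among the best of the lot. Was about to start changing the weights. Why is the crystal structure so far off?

The native hasn't had the same preparation, so leave the weights alone. Raw crystal structures carry small clashes and strained rotamers that are heavily penalised, and your decoys had those removed by prepacking. That's why even barely touching poses win.

Put the native through the same prepack and local refinement, with identical flags, and generate 50 to 100 models. Their totals should land around the decoy range. Then compare interface scores (I_sc), since totals mostly reflect the monomers.

If a large gap remains, check that both have the same chains, residues, ions and disulfides, and use the per-residue energies to locate it. Near-native decoys already ranking among the best suggests that your scoring is working.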